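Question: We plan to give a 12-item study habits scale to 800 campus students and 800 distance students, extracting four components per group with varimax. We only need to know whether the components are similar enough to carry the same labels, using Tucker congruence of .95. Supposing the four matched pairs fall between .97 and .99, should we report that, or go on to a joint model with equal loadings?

Best answer: Judging likeness from solutions fitted one at a time can mislead, as each picks up its own noise and settles on its own axes. That drags congruence down, often putting exactly shared components below .95. Had you supposed .89, I would suggest imposing equal loadings and measuring the fit lost.

But this error changes a decision by turning a pass into a failure, and all your pairs would have passed. Noise may well have shaved something off the coefficients, yet restoring it would give the same answer. Report the separate PCAs with their four congruences, and use the same labels in both groups.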